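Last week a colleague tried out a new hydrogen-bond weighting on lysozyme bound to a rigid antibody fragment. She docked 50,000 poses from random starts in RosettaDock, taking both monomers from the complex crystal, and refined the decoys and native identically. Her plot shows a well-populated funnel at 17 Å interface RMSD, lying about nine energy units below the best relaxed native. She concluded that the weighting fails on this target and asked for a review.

Her conclusion stands. Random-start docking misleads when it finds nothing better than the native, since deeper basins may simply never have been reached. An apparent pass of that kind calls for replica exchange before refinement. Here, however, the search has already found a clearly deeper, well-populated false funnel. Further sampling could add other competitors, but it could not remove this one. The refinement was matched, and the bound backbones give the native a fair fit. She should record the failure and inspect which energy terms reward the wrong interface.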